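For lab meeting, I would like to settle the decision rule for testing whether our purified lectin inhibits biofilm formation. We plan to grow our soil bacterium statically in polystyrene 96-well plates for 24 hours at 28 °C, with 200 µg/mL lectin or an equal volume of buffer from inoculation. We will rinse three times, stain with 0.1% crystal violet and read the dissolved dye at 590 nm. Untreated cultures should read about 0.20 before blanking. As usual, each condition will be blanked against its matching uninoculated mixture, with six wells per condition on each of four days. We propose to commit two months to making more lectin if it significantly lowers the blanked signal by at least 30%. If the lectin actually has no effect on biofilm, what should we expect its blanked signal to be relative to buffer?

If lectin adds the same background with and without bacteria, matched blanking removes it and the expected signal is 100% of buffer. The question is whether that background really is the same.

Dissolved lectin should rinse away, and ordinary staining of the plastic should be similar between conditions. Lectin bound to biofilm could take up extra dye, but that would hide inhibition rather than mimic it.

Lectin deposited on the plastic is harder to dismiss, because crystal violet also stains protein. A monolayer should contribute little, but aggregates formed over 24 hours might contribute more. In sterile wells, lectin has the surface to itself, whereas bacteria might degrade it, sequester it or compete for space. You could then subtract background that the culture wells never had.

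Your small signal makes this matter. Suppose both cultures read 0.20, the buffer blank 0.10 and the lectin blank 0.13. The ratio would be (0.20 − 0.13)/(0.20 − 0.10) = 0.70, meeting your threshold with no change in biofilm. Those blanks are illustrative, but four days of replication would only make such a bias more convincing.

Protein at 200 µg/mL might also reduce attachment simply by coating polystyrene. That would be real inhibition, though probably not worth two months of purification.

I would therefore expect about 100% under no effect, with good confidence if the two blanks agree, but possibly well below that if the lectin blank is higher. Keep your rule with two conditions. First, require the significant 30% reduction to survive subtracting the buffer blank from both arms, so that a high lectin blank cannot create it. Second, require lectin to outperform an unrelated protein, such as albumin, at the same concentration. Commit the two months only if both hold.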